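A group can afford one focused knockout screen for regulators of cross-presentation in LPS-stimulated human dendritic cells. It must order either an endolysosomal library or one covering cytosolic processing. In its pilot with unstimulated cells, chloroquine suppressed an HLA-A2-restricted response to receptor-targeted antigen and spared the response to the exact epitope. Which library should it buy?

**1. What is the usual choice, and why is it unsafe?**

Most would buy the endolysosomal library. However, chloroquine can reduce HLA-A2 itself while plentiful epitope still stimulates normally.

**2. Which measurement comes first?**

Stain identically treated cells for HLA-A2, subtract background and divide drug by vehicle per donor. The effect is sparsely documented, but any clear drop makes the pilot ambiguous.

**3. What should determine the purchase?**

Compare inhibitors that spare HLA-A2 and viability, with and without LPS accompanying antigen. Follow the LPS results, because stimulation can create proteasome dependence.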